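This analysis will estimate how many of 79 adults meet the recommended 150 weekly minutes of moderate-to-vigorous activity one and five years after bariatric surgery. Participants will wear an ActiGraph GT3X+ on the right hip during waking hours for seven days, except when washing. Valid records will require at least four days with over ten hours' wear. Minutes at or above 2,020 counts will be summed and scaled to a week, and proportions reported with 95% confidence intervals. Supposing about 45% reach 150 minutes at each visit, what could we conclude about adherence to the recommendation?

I first want to know what earns someone 150 minutes here. Summing every minute at or above 2,020 counts includes a brisk crossing of a car park as well as a deliberate walk, and about 21 scattered minutes a day will do. That fits the current WHO and US recommendations, which accept activity of any duration. Earlier versions had the same 150-minute target but required bouts of at least ten minutes.

Would that distinction move the answer much? With 45% passing, the median participant is near the threshold, so even a moderate loss of qualifying minutes reclassifies many people. Much everyday activity comes in short fragments, and someone with 180 total minutes could easily have only 60 in bouts. As a rough estimate, I would expect a bout rule to halve the proportion or cut it further. That exceeds the sampling uncertainty, since 45% of 79 has an interval of about 34% to 56%.

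I also notice that equal percentages need not represent the same people. Many could cross the threshold in opposite directions, which a paired table would reveal.

I would conclude that about 45% meet the current aerobic target at each visit when every qualifying minute counts, with no evident net change. I would not report that as adherence without qualification, because the same records would probably show far lower adherence under the bout-based recommendation. I would name the guideline version, calculate both total and bouted minutes, and compare other adherence figures only with the matching definition.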